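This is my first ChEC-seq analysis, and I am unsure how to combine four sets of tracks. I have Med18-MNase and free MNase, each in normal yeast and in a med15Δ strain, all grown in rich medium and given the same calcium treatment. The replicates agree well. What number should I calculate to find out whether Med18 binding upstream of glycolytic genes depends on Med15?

That depends on whether the deletion affects your control. Free MNase has its own promoter, and a Mediator mutation can change both its production and its cutting. Dividing by it can then manufacture a binding difference, even at equal depth.

Run a western for both proteins and view the scaled controls together. If the genotypes differ in either respect, calculate this for each gene from replicate-averaged counts per million:

E = log2(signal in the 500 bp upstream of the start site / signal in the 500 bp centered on the transcription end site)

Both windows come from the same libraries, so the open, unbound gene end reflects the digestion that the promoter experienced. Mind the strand and discard unstable, low-count ends. Then compare mutant and wild-type E across your glycolytic set.

Show free-MNase E next to it, never subtracted. It should stay low in both strains, well below wild-type Med18.

Don't use this if gene ends are bound or selectively change accessibility. Support is limited and weak fusions can hide losses, so verify by ChIP.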